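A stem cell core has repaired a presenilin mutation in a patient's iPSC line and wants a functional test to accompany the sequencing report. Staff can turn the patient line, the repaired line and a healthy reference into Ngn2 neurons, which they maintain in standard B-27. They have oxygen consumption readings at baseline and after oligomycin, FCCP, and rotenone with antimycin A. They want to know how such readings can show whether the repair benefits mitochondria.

Each reading includes non-mitochondrial consumption, so spare capacity is (FCCP rate − final rate) / (last baseline rate − final rate). The mutation probably lowers this ratio when stress outruns protection. Standard B-27 supplies protective antioxidants, so repaired and unrepaired neurons can score alike. It follows that the primary comparison should use B-27 minus antioxidants for all lines from day 5. The gap also takes time to develop, so allow until day 20 with Ngn2 alone, or day 12 with added miR-9/9* and miR-124. Since findings differ among laboratories, verify this reasoning with matched complete-supplement wells.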